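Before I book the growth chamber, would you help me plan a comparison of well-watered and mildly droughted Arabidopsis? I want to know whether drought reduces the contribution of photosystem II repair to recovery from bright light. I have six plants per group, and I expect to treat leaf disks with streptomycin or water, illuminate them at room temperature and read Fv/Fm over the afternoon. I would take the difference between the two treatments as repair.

Add a pigment time course, because streptomycin changes more than repair. In detached Arabidopsis leaves it slows zeaxanthin epoxidation after moderate light stress, even though the epoxidase is nuclear-encoded. Retained zeaxanthin is associated with sustained quenching, so your subtraction could mix two processes. Fluorescence will not warn you, since retention occurs even when Fv/Fm matches the water control.

1. Dark-adapt the leaves and cut enough disks from each plant to supply both treatments at five time points. Each sample will be destroyed, so every time point needs its own replicates.
2. Infiltrate with 3 mM streptomycin or water for one hour.
3. Float the disks on water and expose them to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C.
4. Let them recover for four hours at 10–20 µmol photons m⁻² s⁻¹ and 20°C.
5. Sample before exposure, at its end and after one, two and four hours of recovery. Darken each sample for five minutes, measure Fv/Fm and freeze it at once in liquid nitrogen.
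6. Extract in acetone, centrifuge, filter and run reversed-phase HPLC to quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z).
7. Calculate the de-epoxidation state as DEPS = 100 × (Z + 0.5A)/(V + A + Z).
8. Plot DEPS beside Fv/Fm, comparing streptomycin with water separately for each watering regime. This is the comparison that decides what you can claim.

Matching DEPS throughout recovery would rule out retention as a confound for that group. In the well-watered plants, however, expect DEPS to be roughly ten percentage points higher with streptomycin at four hours. The measurement exposes this side effect but leaves it in your fluorescence data.

When you see that excess in either group, report the Fv/Fm gap as streptomycin-sensitive recovery with zeaxanthin retention as a confound. Hold back the claim that drought reduces repair, and book a second run with lincomycin and the same pigment sampling to test whether the retention is specific to streptomycin.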